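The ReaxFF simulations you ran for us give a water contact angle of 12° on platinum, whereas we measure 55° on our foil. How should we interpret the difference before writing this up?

Most likely the two numbers describe different surfaces. Clean platinum is wetted almost completely by water, whereas foil handled in air picks up hydrocarbons within minutes and commonly gives angles like yours. The 12° is therefore plausible for ideal metal, and I wouldn't tune the force field to reach 55°.

The quickest test is to flame anneal or plasma clean the foil, measure immediately with ultrapure water, and repeat over several hours in air. An angle that starts below about 10° to 20° and climbs strongly supports contamination. Plasma also oxidizes platinum, so use XPS, if available, to follow both carbon and oxygen. If the angle stays high, check for residual carbon, then measure advancing and receding angles, since roughness and pinning can hold a drop above its equilibrium value.

The simulated value has its own uncertainty. A nanodroplet at 12° is only a few molecular layers tall, so the angle depends on its size and the fitting method, and it may still be spreading. Check that it has plateaued, and compare water binding with DFT before quoting it precisely. Also sum the charges on the platinum. ReaxFF's usual EEM or QEq scheme can give metal and water large opposite charges, whose attraction flattens the drop, and a low angle alone won't tell you whether that happened. If the slab is strongly charged, rerun with ACKS2, which penalizes long-range transfer, using parameters fitted for it.

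In the paper, if those checks pass, I'd report near-complete wetting for ideal Pt and 55° for the air-exposed foil, giving its cleaning history and exposure time. Without the cleaning test, call contamination the probable explanation and avoid presenting either number as validating the other.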